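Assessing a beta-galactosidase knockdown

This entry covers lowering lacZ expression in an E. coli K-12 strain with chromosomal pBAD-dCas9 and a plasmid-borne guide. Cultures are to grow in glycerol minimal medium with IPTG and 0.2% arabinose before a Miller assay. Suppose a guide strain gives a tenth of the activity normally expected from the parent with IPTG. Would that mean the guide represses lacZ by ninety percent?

Compare no-guide and strong-guide strains with and without arabinose before assigning a percentage. For gusA in BL21(DE3) with a single p15A construct, arabinose lowers the readout even without a guide, and good guides work uninduced. With this target and construct, both are possibilities to check.

1. Grow the no-guide strain and a few likely strong guides with IPTG, each with zero and 0.2% arabinose. This separates the effect of induction from that of the guide.
2. Include no-guide cells with neither additive, because their activity defines the baseline.
3. Compare no-guide activity and growth first. If arabinose lowers activity, some of the apparent repression is unrelated to the guide, and a matched control cannot restore the lost range.
4. Divide each guide's activity by no-guide activity in the same medium. This shows whether induction improves knockdown.
5. Choose the condition that keeps the assay informative. Omit arabinose if good guides approach baseline without it. Otherwise, use 0.2% if it spares no-guide activity and growth. Failing that, try titrating from very low doses, and accept only one that improves knockdown while preserving control activity.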